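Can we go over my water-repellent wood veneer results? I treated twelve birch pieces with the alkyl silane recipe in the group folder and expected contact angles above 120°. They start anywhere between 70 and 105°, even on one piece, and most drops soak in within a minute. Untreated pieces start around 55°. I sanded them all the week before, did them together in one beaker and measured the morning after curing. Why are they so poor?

My best bet is patchy, poorly condensed silane, though I haven't seen your recipe. Alkyl silanes hydrolyse slowly, while old stock or baths turn cloudy and deposit badly. For an alkoxysilane, try a fresh 2% solution in 95:5 ethanol and water at pH 4.5, stirred for an hour (several for triethoxy). Soak for an hour and cure at 110 °C for two.

Next, pieces sharing a beaker can mask each other, so rack them apart. Week-old surfaces also accumulate extractives, so sand and dust just before treatment.

First, reheat two existing pieces. Improvement points to undercuring. Otherwise, compare freshly sanded and week-old pieces, separated in the new bath. If both work, blame the bath or crowding. If neither does, try new silane and two coats. Read angles at 5 and 60 seconds.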